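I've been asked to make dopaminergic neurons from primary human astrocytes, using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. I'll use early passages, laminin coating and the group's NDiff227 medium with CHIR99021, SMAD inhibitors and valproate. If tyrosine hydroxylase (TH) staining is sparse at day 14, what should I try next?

I would have tried a new material under just one inherited condition, and failure there may only mean that its working range lies elsewhere. DNA-based sensors can go silent at one temperature while still binding their target, probably because the strand's resting shape changes.

My equivalent of temperature is the medium, so I could wrongly write off astrocytes. Human glial progenitors reach about twelvefold higher TH efficiency in B27/Neurobasal without the additives, whereas fibroblasts benefit from CHIR99021. For astrocytes, I have only a suspicion.

I'll therefore cross NDiff227, B27/Neurobasal and N2/DMEM/Neurobasal with the full cocktail, no CHIR99021 and no cocktail, keeping doxycycline and growth factors constant. Counting TH-positive cells per well across independent batches should show which medium these cells need.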